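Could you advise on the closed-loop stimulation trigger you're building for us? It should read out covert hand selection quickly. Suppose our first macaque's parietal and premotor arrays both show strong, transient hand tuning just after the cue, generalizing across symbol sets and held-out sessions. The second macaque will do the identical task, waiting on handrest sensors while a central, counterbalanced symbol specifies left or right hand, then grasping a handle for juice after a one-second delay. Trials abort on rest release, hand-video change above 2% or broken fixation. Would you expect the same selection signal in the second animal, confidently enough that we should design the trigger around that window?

Generalization across symbol sets makes a response to the cue's appearance unlikely, and central presentation removes the obvious spatial confound. Held-out sessions argue against overfitting or a passing electrode quirk, while enforced fixation excludes large gaze shifts. So I would believe that something reliably distinguishes left from right trials in this animal.

But those trials may also differ in what the monkey does with its arms. On seeing the cue, it could briefly tense the chosen forearm, lighten that hand or brace with the other. A rest sensor that reports release would remain satisfied, and a nearly isometric contraction could stay well below 2% on video. Premotor and parietal neurons can respond to both the motor command and the resulting proprioceptive feedback. Such a habit would follow the instructed hand across every symbol set and session, and could produce a transient in both arrays.

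Real selection signals are entirely plausible in these areas, and they can be transient too. The difficulty is that the two readings make different forecasts. Both monkeys must select a hand, but nothing in the task requires both to brace just after the cue. With a full second available, the second might stay relaxed until much later, leaving your trigger with little to detect. If it did share the habit, you could be stimulating on movement while calling it covert selection.

I would expect some hand information in the second animal, but I'm not yet confident of that strength in that window. Before we commit, record a few sessions in the first monkey with surface EMG from both forearms and shoulders alongside the arrays. If the tuning remains at similar strength and latency on trials without lateralized muscle activity, I'll build around the early window as our default for the second animal. If it tracks the muscle activity and disappears on quiet trials, or there are no quiet trials to judge from, I'll build a sliding-window trigger across the delay, gated on quiet EMG.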